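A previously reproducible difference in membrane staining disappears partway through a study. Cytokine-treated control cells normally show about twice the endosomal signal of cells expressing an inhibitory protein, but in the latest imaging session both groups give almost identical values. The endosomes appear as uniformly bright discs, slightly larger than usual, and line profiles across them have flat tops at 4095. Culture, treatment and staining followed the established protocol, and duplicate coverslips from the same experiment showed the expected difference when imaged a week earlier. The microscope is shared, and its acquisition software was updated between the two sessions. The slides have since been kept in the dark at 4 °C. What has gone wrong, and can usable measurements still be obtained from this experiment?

The latest images are saturated, and the experiment can very probably be rescued by reimaging the slides. A value of 4095 is the ceiling of a 12-bit image, so anything brighter is recorded as the same number. Both groups have hit that ceiling, erasing the twofold difference. The endosomes look larger because their dim edges now appear bright too.

The software update probably reset the exposure, gain or laser power, although another user's settings could equally have carried over. Comparing metadata from the two sessions should show what changed. Check bit depth and binning too, and confirm that the clipping is present in the raw files, since a faulty export would only need repeating. If the raw data are clipped, no rescaling will recover them, and they should be excluded from both intensity and size measurements.

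Fixed, mounted slides usually keep well for weeks in the dark at 4 °C. Start with the earlier settings on the brightest sample, the cytokine-treated control, and use the saturation indicator to bring the brightest endosomes to about 3000, with background just above zero. Then image all groups in one session at identical settings. Choose fresh fields, because the previous ones may have bleached, and measure background-subtracted intensity with the same segmentation method throughout.

Include the duplicate coverslips that showed the difference a week earlier. If they still give roughly twofold, both storage and acquisition are sound. Compare ratios within each session instead of pooling raw intensities across the update. If the slides have deteriorated, the earlier images remain valid measurements for this experiment, provided they are unsaturated. Either way, the duplicates count as one biological replicate.

For future sessions, save a named acquisition preset and check the histogram on the brightest control before collecting data. It is also worth telling the facility manager, as other users' settings may have changed too.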